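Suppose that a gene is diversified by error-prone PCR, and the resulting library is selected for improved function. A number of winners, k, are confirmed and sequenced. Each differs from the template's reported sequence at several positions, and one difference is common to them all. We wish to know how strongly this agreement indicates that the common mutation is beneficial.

Winners are drawn from the library, where construction bottlenecks may have raised an undetected template variant to a high frequency, f. If it is neutral, each winner carries it with probability f, whatever other mutations that winner has gained. All k therefore carry it with probability f^k, about 66% for f = 0.9 and k = 4.

Agreement is thus persuasive only when f is low, which the template's sequence cannot establish. Estimate f by sequencing about four random, unselected clones from the same library. Presence there indicates probable background, while absence calls for more clones before claiming enrichment.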